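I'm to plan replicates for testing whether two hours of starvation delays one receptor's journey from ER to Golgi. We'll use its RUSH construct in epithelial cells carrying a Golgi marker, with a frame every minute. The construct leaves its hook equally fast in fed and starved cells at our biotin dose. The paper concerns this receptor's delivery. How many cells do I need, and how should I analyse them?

The obvious worry is that starvation fragments the Golgi, but the marker lets me outline the pieces.

All my replicates will pass through a single trigger, and an error common to every measurement never averages away. If starvation slowed biotin uptake or unhooking, any number of RUSH experiments could mimic an export defect. For that to happen, though, release must differ between conditions, and ours doesn't. Nor am I generalising to other cargoes.

RUSH alone will do, then. I'll start with about 20 cells per condition and three independent experiments, adding biotin in each condition's own medium. I'll normalise Golgi intensity between baseline and peak, fit 1 − exp(−kt), and take ln(2)/k as the half-time. Then I'll report the starved-to-fed ratio, with its confidence interval, as an effect on this receptor.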